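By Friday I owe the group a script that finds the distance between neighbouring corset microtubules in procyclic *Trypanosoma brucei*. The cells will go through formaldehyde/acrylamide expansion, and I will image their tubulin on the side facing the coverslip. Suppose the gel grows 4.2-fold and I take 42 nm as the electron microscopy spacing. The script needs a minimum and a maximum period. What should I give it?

The stripes in my images will come from a row of microtubules carried apart as the gel swells. Multiplying 42 by 4.2 predicts 176 nm, but this corset spacing runs about a quarter wider than that calculation, even while cell length and axoneme diameter follow the gel. Limits of 160–195 nm would exclude a period near 220 nm.

So the images have to supply my limits. I'll measure the gel factor and collect confocal stacks with 60 nm pixels and 100 nm z-steps. Then I'll average-project about ten patches parallel to the image plane and Fourier-transform each. The crucial step is looking over the whole spectrum for the strongest periodic band. One divided by its frequency is my period.

To confirm the peak, I'll inverse-transform the band and the remainder separately. Most of the stripe pattern should appear in the first image and be missing from the second.

Friday's script will get limits that bracket this band, and it will print spacing in expanded nanometres beside the gel factor.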